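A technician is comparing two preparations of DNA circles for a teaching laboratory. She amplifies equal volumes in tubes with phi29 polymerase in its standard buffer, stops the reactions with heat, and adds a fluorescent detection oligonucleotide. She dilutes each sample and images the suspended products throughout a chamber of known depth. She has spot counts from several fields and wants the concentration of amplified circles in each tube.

Counting one spot as one product is the usual approach, and it fails when products grow tethered to streptavidin-coated glass in ordinary buffer. There they spread into faint shapes with several peaks, and 15% PEG 4000 is needed during amplification. Here, however, the products grew in tubes, free in solution, with no coated surface to spread across. The standard buffer and ordinary counting are appropriate.

Each amplified circle produces one long strand, which coils in solution and appears as one spot. A field of area A, imaged through depth h, contains a volume Ah. If the tube holds C products per unit volume and is diluted by a factor D, the expected count per field is n = CAh/D. Rearranging gives C = nD/(Ah).

She should insert each preparation's mean count, scoring each object only once across focal planes. A further twofold dilution should halve n if spots are not overlapping. There is no reason to repeat the work with PEG, which has no known benefit in solution, although the evidence on that point is preliminary.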